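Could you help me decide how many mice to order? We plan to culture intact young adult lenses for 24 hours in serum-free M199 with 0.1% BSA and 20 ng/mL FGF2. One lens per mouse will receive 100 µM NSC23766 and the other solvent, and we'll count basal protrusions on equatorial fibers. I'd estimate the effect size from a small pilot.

Your estimate will depend on something that both groups receive. When a background ingredient pushes the readout the same way as the treatment, the controls have already made part of the change, and the remaining difference shrinks.

FGF2 suppresses the Rac-dependent protrusions that you hope to inhibit. At 5–25 ng/mL it leaves fewer protrusions and more tightly packed tips, so your pilot could suggest a tiny effect and an enormous mouse order.

Intact lenses need only about 1 ng/mL for a day, far below explant differentiation doses. Add 10 µL of 1 µg/mL stock per 10 mL for both groups. That dose rests mostly on qualitative imaging, so confirm that solvent controls resemble freshly fixed lenses, with smooth hexagons at the fulcrum and lamellipodia behind them. Then run the pilot and calculate numbers from its paired differences.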